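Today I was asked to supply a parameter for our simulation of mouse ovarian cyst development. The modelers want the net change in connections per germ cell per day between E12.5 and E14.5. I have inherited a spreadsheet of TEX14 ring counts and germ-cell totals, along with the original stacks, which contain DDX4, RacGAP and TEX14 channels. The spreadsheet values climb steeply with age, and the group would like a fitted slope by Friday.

I cannot fit that spreadsheet yet. TEX14 reaches only about half of bridges at E12.5 but around 90% two days later, so the simulation would treat maturation as new connections. I need to reopen the stacks, hide TEX14, and count RacGAP rings that join two germ cells in three dimensions. With B bridges among N cells, connections per cell equal 2B/N, and that is what I will fit against age. Afterward I will score the TEX14-positive fraction at each age and hand it over as a separate measure of maturity.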